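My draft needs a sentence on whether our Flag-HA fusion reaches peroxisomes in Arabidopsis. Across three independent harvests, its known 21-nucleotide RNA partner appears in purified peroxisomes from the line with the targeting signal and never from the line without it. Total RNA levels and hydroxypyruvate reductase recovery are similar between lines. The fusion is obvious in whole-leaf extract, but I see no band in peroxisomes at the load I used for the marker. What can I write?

Write that targeting-dependent RNA accumulation supports import, once you have confirmed that this particular RNA is in both total extracts. The blank lane does not overturn that result. An HA-tagged protein can deliver its cargo well and still be scarce inside peroxisomes, even when probed with its own antibody. Repeat the fusion blot with increasing amounts of peroxisomal protein, keep the marker on a separate, lighter blot, and give both loads in the legend. Keep the conclusion even if the band stays faint, but claim no import percentage or mechanism of loss.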